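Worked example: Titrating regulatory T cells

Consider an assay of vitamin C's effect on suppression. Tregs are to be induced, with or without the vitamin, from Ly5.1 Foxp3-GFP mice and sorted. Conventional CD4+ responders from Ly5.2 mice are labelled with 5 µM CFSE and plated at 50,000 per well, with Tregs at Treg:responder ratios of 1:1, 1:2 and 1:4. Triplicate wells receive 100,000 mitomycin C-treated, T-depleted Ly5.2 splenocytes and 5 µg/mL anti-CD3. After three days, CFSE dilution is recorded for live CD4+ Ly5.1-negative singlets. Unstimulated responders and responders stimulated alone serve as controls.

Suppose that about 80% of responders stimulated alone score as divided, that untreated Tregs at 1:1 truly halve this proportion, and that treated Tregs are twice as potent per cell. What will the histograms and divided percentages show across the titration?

A CFSE assay relies on dim green cells being responders that have divided, so I first wonder about the Tregs, whose GFP appears in the same channel. Here, though, they carry Ly5.1 and are excluded before CFSE is read. To lift a true 40% to 50%, escaped Tregs would have to make up about a sixth of the responder gate. Ordinary congenic staining with singlet gating should leave far fewer, and Tregs that lose Foxp3 still retain Ly5.1.

I also consider the unlabelled splenocytes, which share Ly5.2 with the responders. They are T-depleted, arrested by mitomycin C and mostly CD4-negative, so the live CD4 gate should admit only a small background. That should generally lie below the CFSE division peaks after three days and would not erase the difference between treatments.

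I therefore expect the titration to show the true suppression. Unstimulated responders will give one bright peak, while responders stimulated alone will give several successively halved peaks, with about 80% divided. Adding Tregs will enlarge the undivided peak and reduce the later generations. Assuming a simple saturating dose response, untreated Tregs should give about 40% divided at 1:1, roughly 55% at 1:2 and roughly 65% at 1:4. Treated Tregs should give roughly 25%, 40% and 55%. The exact values depend on the curve's shape, but the twofold shift should hold: treated cells at 1:2 will resemble untreated cells at 1:1, and treated cells at 1:4 will resemble untreated cells at 1:2.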